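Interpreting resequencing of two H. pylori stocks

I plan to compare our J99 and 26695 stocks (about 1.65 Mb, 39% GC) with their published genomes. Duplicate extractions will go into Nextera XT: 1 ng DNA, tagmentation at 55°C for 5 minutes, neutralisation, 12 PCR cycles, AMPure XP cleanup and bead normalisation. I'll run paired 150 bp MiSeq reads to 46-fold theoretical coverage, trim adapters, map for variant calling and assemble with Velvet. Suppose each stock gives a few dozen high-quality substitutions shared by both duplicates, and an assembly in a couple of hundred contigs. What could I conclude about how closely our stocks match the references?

I first ask what this workflow suits: DNA of fairly balanced composition, which tagmentation and PCR sample evenly enough for mean depth to represent local depth. H. pylori fits imperfectly. It averages 39% GC, with the cag island and plasticity zones nearer 35% and local stretches much lower. Nextera XT tends to underrepresent such sequence, so 46-fold theoretical coverage can leave thin patches and outright gaps. Duplicates share that bias, and just 1% uncallable sequence would hide about 16 kb.

I also wonder about repeats. Paralogous outer membrane genes, cagY and phase-variable tracts complicate mapping or assembly. They could explain some calls and contig breaks, but hardly uniquely mapped, well-supported substitutions.

I would conclude that the stocks are very close to their references where callable, roughly 99.998% identical by substitutions, with some differences possibly being errors in the old references. I couldn't claim a complete inventory of differences or intact gene content. The couple of hundred contigs probably reflect coverage dropout and repeats, so I wouldn't read missing sequence as deletion. I'd report the callable fraction, plot depth against GC, and resolve gaps with a PCR-free library or long reads.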